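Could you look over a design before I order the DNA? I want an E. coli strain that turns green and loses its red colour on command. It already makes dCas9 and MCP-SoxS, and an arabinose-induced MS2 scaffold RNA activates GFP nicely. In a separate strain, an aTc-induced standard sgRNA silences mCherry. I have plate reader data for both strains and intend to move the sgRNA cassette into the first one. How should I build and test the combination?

Make one change before ordering: put the mCherry spacer on the same MS2 scaffold as your activating guide.

Your guides will share one pool of dCas9, and a plain sgRNA appears to capture it more effectively than a scaffold RNA (scRNA) does. Adding aTc could therefore remove much of your GFP activation, although the sgRNA never binds that gene. Testing the guides in separate strains cannot reveal this.

1. Build both guides on one backbone, such as the b2 scRNA with a single 3′ MS2 hairpin.
2. Keep the activating site about 81 bases upstream of the GFP transcription start. Aim the other guide downstream of the mCherry promoter. It will recruit SoxS, but at that position the complex still blocks transcription.
3. Provide enough MCP-SoxS for two guides, since both now bind it. Watch uninduced GFP as you adjust it, because modelling suggests that background rises along with activation.
4. Use tight promoters and moderate induction. Even matched guides can saturate dCas9.
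5. Measure both colours with no inducer, arabinose alone, aTc alone and both. Confirm that the rebuilt guide represses mCherry at your chosen site.
6. Repeat those conditions with a repressing guide that has no binding site. Adding aTc should leave GFP activation unchanged. If it falls, lower that guide's expression while checking that the real guide still represses enough. If activation is weak only when the repression site is present, even without aTc, suspect leak.

I would not rely on extra dCas9, which is predicted to help only partly and is toxic at high levels. Shortening the sgRNA spacer by four bases can relieve indirect interference, but will not suffice if you later aim both guides at one gene.

The affinity difference is inferred from modelling, and results vary between labs, so let step 6 tell you how your strain behaves.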